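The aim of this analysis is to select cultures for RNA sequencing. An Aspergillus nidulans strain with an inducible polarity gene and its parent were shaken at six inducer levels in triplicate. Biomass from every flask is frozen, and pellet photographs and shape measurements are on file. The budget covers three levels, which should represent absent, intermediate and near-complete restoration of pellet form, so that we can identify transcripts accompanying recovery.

We will assign the three classes from separate gaps to the matched parent in diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area), treating flasks as replicates. Morphology number, roughly (solidity/aspect ratio)^1.5, will not determine selection. Patchy regrowth of normal hyphae can reduce solidity just as pellets become rounder, leaving that score level, so partly rescued cultures could be sequenced as unrescued. Before thawing anything, we will inspect pellet margins wherever solidity diverges from the parent. Outgrowth will carry no penalty, damage will be recorded, and faulty outlines will be corrected.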